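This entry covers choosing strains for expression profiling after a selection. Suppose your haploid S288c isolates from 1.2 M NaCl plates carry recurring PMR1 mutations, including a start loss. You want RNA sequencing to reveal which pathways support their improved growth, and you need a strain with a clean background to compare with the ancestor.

1. Recreate the exact start-loss and missense alleles separately at the ancestor's native locus. These confer NaCl resistance, whereas deleting PMR1 causes sensitivity, so a knockout would profile the wrong phenotype.
2. Give the control any marker you insert, so that only the allele differs.
3. Spot tenfold dilutions of ancestor, recreated mutants, isolates and knockout with and without 1.2 M NaCl. Lithium and ENA1 reporter assays conceal the reversal.
4. Submit RNA from the control and the recreated mutants that match their isolates, since those carry a sufficient allele.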